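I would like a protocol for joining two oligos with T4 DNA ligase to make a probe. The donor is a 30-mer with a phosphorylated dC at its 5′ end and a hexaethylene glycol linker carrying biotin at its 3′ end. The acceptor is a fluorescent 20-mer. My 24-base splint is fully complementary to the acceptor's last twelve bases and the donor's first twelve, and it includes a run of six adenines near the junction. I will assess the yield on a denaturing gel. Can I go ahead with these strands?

Yes, use them as they are. Adenines in a splint cause trouble when they sit unpaired across from a flexible tether that must carry a nucleotide to the junction. There, their stacking can hold the junction out of reach, and a short thymidine spacer is preferable. Your linker is at the donor's far end, and every splint base has a partner, including the six adenines. You have an ordinary nicked duplex, so there is no spacer to design. Replacing those adenines would only create mismatches.

1. Check that the acceptor has a free 3′ hydroxyl and that its dye is away from the joining end.

2. Mix the strands to give final concentrations of 1 µM acceptor, 1.25 µM splint and 1.5 µM donor. Making the fluorescent strand limiting lets you read conversion directly from the gel.

3. Heat the strands to 90°C for two minutes in a buffer containing some salt, then cool them slowly to room temperature.

4. Add standard ligase buffer, with its usual ATP, and the supplier's recommended amount of enzyme for cohesive ends. Set up one control without ligase and another without splint.

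5. Incubate at about 20°C, taking samples at ten minutes, thirty minutes and an hour. A paired nick seals much faster than a tethered nucleotide does, so you should not need a long incubation. Stop each sample in formamide loading buffer containing EDTA.

6. Heat the samples and run the denaturing gel. Divide the fluorescence of the 50-nucleotide product by the combined fluorescence of product and remaining acceptor. The linker and biotin may slow the product slightly.

7. If conversion is poor, check the donor's phosphorylation, the strand concentrations and the freshness of the buffer and enzyme. Otherwise, scale up and purify the product band from a denaturing gel to remove the splint and excess donor.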